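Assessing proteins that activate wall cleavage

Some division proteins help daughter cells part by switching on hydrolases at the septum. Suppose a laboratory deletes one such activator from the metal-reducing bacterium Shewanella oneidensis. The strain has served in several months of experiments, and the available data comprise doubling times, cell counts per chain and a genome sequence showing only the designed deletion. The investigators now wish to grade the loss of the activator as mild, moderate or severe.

A grade is meaningful only when tied to a culture's history. Cells that separate poorly can improve markedly over some five rounds of growth, and sequencing may reveal no cause. Grading an established strain can therefore understate the damage. Support for this is descriptive and comes from an amidase mutant of one species, so its relevance to an activator must be tested.

The test starts with newly made, independent deletions. Each is frozen on isolation, however small or sticky its colony, and examined at once on solid medium. Mutants and parent are then propagated for at least five passages, and for as many as the established strain has undergone if that is more. Early and late frozen samples are finally compared in one session after minimal regrowth.

Gentle light microscopy should capture the entire spread of chain lengths. Short chains may be present throughout, whereas the loss of very long ones reveals adaptation. Growth and texture are scored separately, since one trait can persist while others recover.

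When the samples differ, both are reported and the earliest determines the grade. Without early material, the grade applies only to the passaged strain, and the initial defect may have been greater.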